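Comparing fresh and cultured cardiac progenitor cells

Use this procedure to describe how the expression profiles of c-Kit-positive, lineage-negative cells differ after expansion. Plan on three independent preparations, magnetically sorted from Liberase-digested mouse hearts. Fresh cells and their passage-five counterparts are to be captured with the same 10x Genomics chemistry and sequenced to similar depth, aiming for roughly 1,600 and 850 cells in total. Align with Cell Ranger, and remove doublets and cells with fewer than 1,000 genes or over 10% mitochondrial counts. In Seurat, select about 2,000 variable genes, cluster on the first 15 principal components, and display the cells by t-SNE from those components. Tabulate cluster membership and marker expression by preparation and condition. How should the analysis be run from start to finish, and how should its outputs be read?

Droplet sequencing and its usual filters were developed largely on blood cells and cell lines. They assume intact single cells that fit the channels and contain enough RNA. Adult cardiomyocytes fit poorly, but these small interstitial cells and their cultured descendants are suitable. Fresh cells probably contain less RNA, so the 1,000-gene threshold could remove some preferentially. This would matter if a whole population were lost, which can be checked in the discarded cells, but it is unlikely to create the overall difference.

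Another concern is that perplexity and component number could manufacture separation. Perplexity changes the picture, but clusters are calculated from the principal components independently of t-SNE. Fifteen components should readily capture a change as large as five passages of culture. Repeating with 10 and 30 should mostly alter fine subdivisions.

The analysis can proceed as planned. Align all libraries to one reference with Cell Ranger, remove doublets per library, apply the filters, and record losses by sample. Merge and log-normalise the counts, select 2,000 variable genes, scale, calculate principal components, and cluster on the first 15. Avoid integrating across condition, which could erase the effect of interest. Colour the t-SNE by cluster, condition and preparation, tabulate membership and markers, and test expression using counts summed per sample, paired by preparation.

Fresh and cultured cells will most likely occupy largely separate clusters. Fresh cells should be more varied, including endothelial and stromal populations, while cultured cells should show more detected genes, stronger growth and matrix programmes, and weaker identity markers. Separation recurring in all three preparations, with coherent markers, indicates a real difference after expansion. It can reflect both selective outgrowth and changes within cells, while immediate-early genes in fresh cells may reflect digestion. Island sizes and distances should not be read quantitatively.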